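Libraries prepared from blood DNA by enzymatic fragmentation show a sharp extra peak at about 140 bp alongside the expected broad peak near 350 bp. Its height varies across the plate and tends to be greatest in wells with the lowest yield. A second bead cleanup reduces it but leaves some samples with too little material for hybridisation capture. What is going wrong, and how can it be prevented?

The peak is almost certainly adapter dimer. It forms when adapter is in excess over usable DNA, so the weak wells probably had too little input or lost it before ligation.

1. Check input first. Remeasure by Qubit or PicoGreen, mixing viscous stocks thoroughly, and normalise within the kit's range, typically 50 to 200 ng.
2. Match adapter to input. Try twofold and fivefold dilutions on a weak sample. Add adapter to the DNA separately, since premixing it with ligase encourages dimers.
3. If input was adequate, suspect inhibition. EDTA impairs enzymatic fragmentation, usually leaving longer fragments, while haem or salt can inhibit later steps. Bead-clean the DNA into 10 mM Tris, pH 8.
4. If failures follow rows or edges, check pipetting, sealing and bead loss.

Plotting dimer percentage against input and plate position is the quickest way to separate these causes. On the next run, remove dimers before PCR, where they amplify efficiently, using a 0.8x cleanup or your kit's specified post-ligation ratio.

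To rescue depleted libraries, run three or four PCR cycles on the cleaned material, then clean once at 0.8x. Multiplexed capture also reduces the amount needed per sample. A few percent of residual dimer is usually tolerable because most washes away during capture. Remake the weakest libraries, as extra PCR cannot restore complexity.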